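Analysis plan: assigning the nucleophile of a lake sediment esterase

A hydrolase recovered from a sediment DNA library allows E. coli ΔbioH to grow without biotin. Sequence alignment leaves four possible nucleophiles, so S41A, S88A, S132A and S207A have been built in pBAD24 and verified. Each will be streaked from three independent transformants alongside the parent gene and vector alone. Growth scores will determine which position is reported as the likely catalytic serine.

Assignment will rest on plates lacking arabinose. Biotin demand is so small that overexpression can let a nucleophile mutant form normal colonies, so induced growth cannot clear any position.

The base medium will be M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and ampicillin. Plate A will add 0.1 U/mL avidin, plate B the same avidin plus 0.02% arabinose, and plate C biotin alone. A valid run requires that everything grow on C and that the parent, but not the vector, grow on A. Should the parent fail, A will receive the minimum arabinose that restores it.

Failure on A makes a mutant a candidate whether or not it grows on B. Growth on B without growth on A is consistent with loss of the nucleophile, although evidence for such rescue is limited and we will not require it. If no mutant fails on A, we will repeat in a lower-copy vector with both controls.

Before reporting, we will check folding and compare purified proteins at 3, 10, 30 and 100 nM.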